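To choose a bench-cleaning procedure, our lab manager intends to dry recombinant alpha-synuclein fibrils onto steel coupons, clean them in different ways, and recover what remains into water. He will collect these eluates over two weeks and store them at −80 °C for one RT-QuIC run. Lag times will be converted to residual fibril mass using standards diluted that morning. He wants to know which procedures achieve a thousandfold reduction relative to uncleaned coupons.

Give the eluates and standards the same diluent and freezing history, most simply by assaying each batch on its collection day against fresh dilutions.

As written, the plan compares thawed samples with unfrozen standards. Recombinant alpha-synuclein fibrils in water are known, from at least one RT-QuIC assay, to give markedly shorter lags after one freeze and thaw, so a fresh curve overstates their mass. Dilute samples shift most, and the cleaned coupons should yield the most dilute samples. Dividing by the uncleaned result therefore cannot be trusted to cancel the error, and neither can subtracting a fixed time. An adequate procedure could appear to fail.

I suggest this sequence:

1. Prepare blank eluate from fibril-free coupons put through each cleaning procedure. Use it as the diluent for the corresponding standards, since cleaner residue might also alter lags.
2. On each collection day, make tenfold standards from snap-frozen stock held at −80 °C. Plate them with cleaned-coupon eluates, uncleaned-coupon eluates and unseeded controls.
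3. If storage would save substantial work, test it first. Divide standards of 50 pM and 50 nM final, in the same diluent, and put half of each through one freeze and thaw as planned for the eluates. Match the tubes, mixing and time spent liquid.
4. Run both halves in triplicate on one plate, again with unseeded wells.
5. If frozen and unfrozen lags differ by more than the replicates do, confirm that on another day and continue working fresh. If they match, allow one freeze, and compare stored aliquots with fresh dilutions again at two weeks.
6. Calculate each reduction as the uncleaned estimate divided by the cleaned estimate, using only values within the curve's range. Describe the result as a reduction in recoverable seeding activity.

I would approve the work with same-day assays and book the reader for each collection day.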